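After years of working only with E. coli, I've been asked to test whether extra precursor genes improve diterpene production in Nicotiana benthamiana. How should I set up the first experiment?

Use transient Agrobacterium infiltration, which gives results in about a week. Each gene goes in its own strain, and you simply mix them.

1. Sow now, aiming for uniform plants four to five weeks old, grown at 22 to 25 °C with 16 hours of light.
2. Clone into a binary vector such as pEAQ-HT, which includes the silencing suppressor p19, and transform GV3101. Keep plastid transit peptides, restoring any removed for E. coli.
3. Compare empty vector, diterpene synthase alone, synthase plus GGPP synthase, those two plus DXS, and the precursor genes alone. Include a GFP spot to check expression.
4. Grow cultures at 28 °C for one to two days. Resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone, and leave for two hours.
5. Mix at OD600 0.2 per strain, equalizing totals with empty vector. Infiltrate the undersides of young, expanded leaves with a needleless syringe, and outline the patches.
6. Harvest after five days. For a hydrocarbon product, extract 100 mg of ground tissue in 1 mL hexane with an internal standard and run full-scan GC-MS. Use ethyl acetate for oxygenated products.

Leaves vary much more than cultures, so use six plants as replicates, with every treatment on each and positions rotated. Practice on spare plants first. If gains are small, add HDR, or try truncated HMGR with cytosolic versions of both synthases. Run HMGR alone too, since it raises a host compound that can pass for taxadiene by GC-MS, and check that this separates from your own product.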